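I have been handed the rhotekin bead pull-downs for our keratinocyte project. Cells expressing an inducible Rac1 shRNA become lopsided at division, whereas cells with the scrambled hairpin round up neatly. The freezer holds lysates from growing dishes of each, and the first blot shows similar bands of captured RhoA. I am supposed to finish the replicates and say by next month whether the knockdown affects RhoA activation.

More of those lysates will not settle it. The beads collect active RhoA from the whole dish, yet the defect appears at division. If activity doubled in the one cell in eight approaching mitosis, my band would strengthen by only an eighth, which I could not reliably see.

I need fresh, subconfluent dishes for both hairpins, with induction and serum matched. One set gets vehicle, one gets a double thymidine block, and one gets about 9 µM RO-3306 for 16–20 hours. That last set, held in G2, matters most. I will pilot the blocks for survival and comparable DNA profiles, then harvest without a release period, because the knockdown might reach mitosis first.

I will lyse cold, add equal protein to the beads, and compare captured over total RhoA between hairpins within each condition in three independent runs. High cyclin B1 with low phospho-histone H3 will support G2 identity.

Evidence for a G2 effect is narrow, and keratinocytes may differ, so I will keep all three conditions in every run.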